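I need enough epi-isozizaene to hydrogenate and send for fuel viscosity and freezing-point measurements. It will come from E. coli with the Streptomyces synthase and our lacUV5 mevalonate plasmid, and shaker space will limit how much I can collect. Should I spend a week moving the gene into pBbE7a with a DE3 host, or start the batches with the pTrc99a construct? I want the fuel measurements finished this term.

The fuel measurements depend on grams of purified material, so titre sets my schedule. With this enzyme and pathway, staying in pTrc99a gives up about two-thirds of what the T7 setup delivers. My culture volume is the mass needed divided by the product of titre and fractional recovery. Starting straight away would therefore mean about three times as many flasks, and much more solvent to remove. The cloning week is worth it.

I'll take over the working setup intact, since the gain can't be assigned to the promoter alone. That means pBbE7a in DH1(DE3), with the lacUV5 pathway on medium-copy p15A. Cultures will grow at 37°C in EZ rich with 10 g/L glucose, receive 0.5 mM IPTG around OD600 0.6, and spend 72 hours at 30°C beneath 20% decane.

My first small run will include pTrc99a in an otherwise identical strain. Once T7 beats it, I'll calculate the batch count from my measured titre and book the shakers.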